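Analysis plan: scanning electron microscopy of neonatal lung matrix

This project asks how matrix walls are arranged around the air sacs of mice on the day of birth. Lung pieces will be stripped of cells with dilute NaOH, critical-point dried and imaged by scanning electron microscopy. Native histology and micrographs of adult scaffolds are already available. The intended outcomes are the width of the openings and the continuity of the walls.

Both outcomes depend on the matrix keeping its shape during cell removal. Newborn matrix may collapse under even mild alkali, and careful drying cannot undo that. Tissue will therefore be reinforced with the carbodiimide EDC while its cells still support it. EDC bonds carboxyls to amines and is believed to be excluded by intact membranes. Glutaraldehyde would lock in cell contents, so fixation for microscopy will wait until extraction is complete.

Immediately after dissection, and ahead of any lysis or solvent, pieces will receive freshly dissolved 5 mM EDC hydrochloride (0.96 mg/mL) in 0.1 M MES, pH 4.7, for 5 minutes at room temperature. Tris and EDTA will be excluded. Extraction will consist of two 1-hour acetone baths, 10 mM NaOH until transparency is just complete (provisionally 20 minutes), and about 500 U of DNase I at 37°C for 2 hours. Agitation will be continuous, with thorough ultrapure water rinsing after each reagent. A three-day wash in PBS containing penicillin and streptomycin and 4 hours in medium will finish the preparation.

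These conditions come from mouse pancreas and rest on qualitative images, so a lung pilot will come first. It will vary EDC concentration and duration alongside native and uncrosslinked controls. Hydrated whole mounts and sections will be examined for open air sacs and continuous laminin and collagen IV, which will help separate extraction damage from drying damage. Stains for nuclei, cytoplasm and E-cadherin will reveal retained cell material that could pass for matrix under the electron beam. The lightest treatment that preserves form and permits clearance will be adopted.

Only preparations that pass both checks will be measured. The report will note that drying can shrink specimens and that most sulfated glycosaminoglycans are likely to be missing.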